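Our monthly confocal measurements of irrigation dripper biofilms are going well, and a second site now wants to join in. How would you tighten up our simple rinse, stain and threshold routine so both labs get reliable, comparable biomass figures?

Since the routine already works, I'd write it down precisely and run one shared comparison before the second site starts.

- Sample the same part of the dripper, with a fixed delay before imaging. Aim for at least three drippers per condition and five preset fields each, treating drippers as the replicates.
- Standardise the rinse, for example three gentle 10 second dips in filtered irrigation water, because handling readily strips biofilm.
- Share one dye lot and dilute it fresh. Keep your current recipe, or start with 5 µM SYTO 9 for 20 minutes in darkness.
- Check XZ and YZ views of the largest clusters each month. Even in sparse biofilms, they may stain only on the outside, hiding growth. If they look hollow, treat biovolume as a lower bound and test whether longer or stronger staining fills them.
- Match objective type, numerical aperture, voxel size and emission window, with a pinhole of 1 Airy unit. Set brightness using shared reference beads, avoiding saturation, since gain values don't transfer.
- Use one BiofilmQ or Fiji workflow, reporting biovolume in µm³ per µm². Otsu thresholding is a reasonable default, with a minimum set from unstained biofilm and stained clean drippers to exclude background.

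For the comparison, first analyse identical stacks, then image the same fixed specimens, and finally process about ten matched dripper pairs spanning light to heavy fouling. This separates analysis, microscope and handling differences. Agree on a tolerance beforehand, perhaps 20%, and centralise imaging if you can't meet it. Both labs could share a staining bias, so check that biovolume tracks cell counts or ATP from unfixed pieces of those drippers.

Run your old and revised routines together once, so your existing series stays comparable.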